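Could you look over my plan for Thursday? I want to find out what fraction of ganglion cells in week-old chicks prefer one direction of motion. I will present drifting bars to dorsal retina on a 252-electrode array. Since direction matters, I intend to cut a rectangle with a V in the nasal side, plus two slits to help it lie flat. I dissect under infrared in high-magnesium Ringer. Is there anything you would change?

A quick run could label healthy cells as unresponsive, or mistake a passing loss of responses for a direction preference. Corners in chick retina tend to launch spreading depression, a depolarising wave that can silence the entire piece within minutes. Your rectangle, V and slits all offer starting points, and magnesium does not reliably protect them.

1. Keep your lighting and oxygenated dissection solution, and watch where the retina folds as you flatten it.
2. Cut about 2–3 mm of tissue that stayed flat throughout. Give up electrode coverage before you accept a fold.
3. Trim the whole outline into a curve before moving it, with no V and no slits.
4. Draw the piece, label the nasal direction, and follow any rotation during transfer.
5. Move it by spoon, and smoothly cut away any margin your forceps held.

Rounding is bench experience without a controlled comparison behind it, so repeat a test flash between blocks of bars. If responses fade or a milky front advances, find where it began and correct that spot in your next dissection.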